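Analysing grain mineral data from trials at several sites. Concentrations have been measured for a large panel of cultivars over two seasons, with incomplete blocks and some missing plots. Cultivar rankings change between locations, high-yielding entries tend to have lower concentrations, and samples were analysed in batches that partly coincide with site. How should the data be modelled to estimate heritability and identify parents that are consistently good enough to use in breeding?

Fit a single-stage mixed model by REML for each mineral, treating each site and season as an environment. Make environment fixed, and cultivar, cultivar by site, cultivar by season, their three-way interaction, replicate, block and analytical batch random. Allow separate residual variances by environment, and leave missing plots missing. ASReml-R or sommer will do this.

Batch and site can only be separated where they overlap. Rankings largely survive if each trial was run together, but otherwise rerun 10 to 20 samples per batch in common, randomised runs. First screen iron values for soil contamination using aluminium or titanium.

Report Cullis heritability, which suits unbalanced data: one minus the mean prediction error variance of cultivar differences divided by twice the genetic variance. Two seasons estimate seasonal interaction only roughly.

For the changing rankings, fit a factor analytic structure with one or two factors, which gives overall performance and stability. With few environments, keep the simpler model and inspect site predictions.

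Handle dilution with a bivariate model of concentration and yield, or more simply regress concentration BLUPs on yield BLUPs and favour positive deviations. Choose five to ten parents with acceptable yield, high predicted concentration and a good chance of beating the checks at every site. Prefer unrelated ones, and retest them while making the first crosses.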